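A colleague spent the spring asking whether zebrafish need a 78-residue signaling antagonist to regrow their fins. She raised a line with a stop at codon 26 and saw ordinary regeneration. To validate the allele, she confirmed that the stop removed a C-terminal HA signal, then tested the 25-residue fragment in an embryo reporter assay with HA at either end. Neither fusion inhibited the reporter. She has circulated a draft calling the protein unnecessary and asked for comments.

Assay the exact nonsense allele with no tag beside an allele that makes no peptide. Everything in the draft depends on that comparison, because the fish make an untagged fragment whose activity has never been measured. HA lengthens it by more than a third and could interfere at either end. Two inactive fusions therefore cannot establish a null, and the missing band says nothing about a peptide that terminates before HA.

To prepare, list everything the allele could encode, including the upstream fragment and products of later in-frame starts. Design a comparator that eliminates them all. A stop at codon 2 will serve if nothing initiates downstream. Otherwise, remove all in-frame starts or delete the coding region without harming overlapping genes. Mutating the first start alone may leave a shorter protein.

Next, test wild type, the untagged mutant, the comparator and an empty control in the same batch of embryos. Use equal doses and nearly identical transcripts where possible, so that differences can be attributed to the peptide. Normalize the reporter signals and calculate (null − mutant)/(null − wild type). A figure near zero would support loss of antagonism. A figure near or above one would mean that the allele still works in this assay.

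Include the two fusions in that run, and keep them as evidence only if they behave like the otherwise identical untagged fragment.

Finally, examine regeneration in true null fish. Should they alone regenerate poorly, test whether the untagged fragment restores regrowth. Should they regenerate normally, the draft's conclusion holds for those conditions.

She may well be right, since support for this kind of error is slim and does not show how often it occurs. For the present, the draft should say that truncation at codon 26 produced no detectable defect, that the remaining peptide may be active, and that necessity is undetermined.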